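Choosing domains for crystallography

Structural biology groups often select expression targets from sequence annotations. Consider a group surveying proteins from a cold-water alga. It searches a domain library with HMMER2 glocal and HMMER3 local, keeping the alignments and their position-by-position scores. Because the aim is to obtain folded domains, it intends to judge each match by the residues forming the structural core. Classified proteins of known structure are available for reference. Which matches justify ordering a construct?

The decisive precaution is to calibrate a threshold for each program. One might predict that ignoring loops would chiefly benefit false glocal matches, which were forced through those loops. In practice, reported false matches from HMMER3 local tend to look more significant. A core E-value limit of 0.1 can pass roughly half of HMMER2's and most of HMMER3's. Preselection of strong fragments probably contributes, although the cause is unsettled.

1. Identify fold-critical model positions from DSSP secondary structure. Where no structure exists, combine conservation, predicted secondary structure, complexity and globularity. Weight each predictor by its best true-positive rate minus false-positive rate on known structures. Models without fold-critical positions cannot be assessed this way.
2. Assign every reference superfamily all its corresponding models, and reserve some superfamilies for validation. Search the entire library, labeling hits to other models as negatives.
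3. Divide each alignment score into fold-critical and remnant sums. Convert both into E-values with the model's calibration and the database size.
4. Within each program, calculate FPR(t) = reported negatives with fold-critical E ≤ t / all reported negatives. Select t at the desired rate. Do likewise for the ratio of fold-critical to remnant E-value, which is small when support comes from the core.
5. Pair algal hits to the same model with at least 90% overlap before applying thresholds. Average (1 − FPR) × model coverage across the two programs, scoring an absent hit as zero, so that fragments receive less credit.
6. Measure errors and sensitivity on the reserved superfamilies, and inspect strong negatives for true structural resemblance.

HMMER3's threshold will probably be 100 to 1,000 times lower. The evidence for this range is narrow, so repeat the calibration whenever versions, libraries, filters or reporting thresholds change. The gap says nothing about overall accuracy or ordinary E-values.

Always accompany rates with counts, since HMMER2 may report many more negatives. FPR does not give the proportion of chosen constructs that are misassigned.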